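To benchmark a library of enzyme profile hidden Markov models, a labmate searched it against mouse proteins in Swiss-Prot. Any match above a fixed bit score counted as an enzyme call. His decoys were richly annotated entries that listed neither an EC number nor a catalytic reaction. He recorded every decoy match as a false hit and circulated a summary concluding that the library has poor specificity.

The conclusion is premature. A profile search is as vulnerable to mislabeled decoys as a neural classifier is. His matches could include working enzymes documented in other fields as well as inactive relatives that retain an enzyme fold, and a strong bit score cannot separate them.

He should have every decoy graded from its current record, blind to the search output. Cautions, qualifiers and descriptions come first, to expose pseudoenzymes, inhibitors and noncatalytic subunits. Explicit catalytic annotations, including Gene Ontology terms, then identify enzymes, while suggestive names or families identify likely enzymes. A supported nonenzyme needs an established noncatalytic function and no sign of catalysis. Unresolved records are uncertain.

After checking samples by hand, he should compare group sizes and match rates. Excess matches in the enzyme groups would implicate the labels. His summary should retain the overall rate and add the rate on supported nonenzymes, with and without uncertain records.

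Some family annotations may derive from profiles like his own, so he should check their evidence sources before treating agreement as confirmation.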